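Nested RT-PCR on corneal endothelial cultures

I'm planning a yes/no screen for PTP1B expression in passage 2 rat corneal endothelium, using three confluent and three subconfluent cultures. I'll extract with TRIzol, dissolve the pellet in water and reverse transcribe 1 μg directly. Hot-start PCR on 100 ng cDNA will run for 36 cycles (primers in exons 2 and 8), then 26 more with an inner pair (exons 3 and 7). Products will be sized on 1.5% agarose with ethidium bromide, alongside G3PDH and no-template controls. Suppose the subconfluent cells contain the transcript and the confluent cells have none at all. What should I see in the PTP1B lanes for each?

With 62 cycles in total, I can detect a handful of template molecules, so I need to ask whether anything besides PTP1B cDNA could give a band. TRIzol preparations usually carry a little genomic DNA, and there is no DNase step here. The confluent cells have the gene whether or not they transcribe it.

However, the outer primers span six introns and the inner pair spans four. The genomic product would run to many kilobases, amplify poorly with an extension time chosen for cDNA, and sit far from the expected position even if it formed. To mimic the message, I would need an intronless copy, such as a processed pseudogene, that retains all four primer sites. I have no particular reason to expect one for PTP1B. G3PDH does have many processed pseudogenes in rodents, so its band is weaker proof of successful reverse transcription, but that doesn't alter the PTP1B lanes.

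I also wonder about amplicon carryover when the first-round tubes are opened. Very little would be enough, and the product would be the right size. But that is a handling accident that would tend to give sporadic bands, including in no-template controls taken through both rounds. It isn't something I would predict for all three confluent cultures.

So, taking the confluent cells to have no transcript at all, I expect a strong band in each of the three subconfluent lanes, at the spliced size predicted from the exon 3 and exon 7 primers, and no such band in the three confluent lanes. G3PDH should appear in all six, and the no-template lanes should be blank apart from possible primer dimers. The positive reactions will probably have reached plateau, so I would read them simply as present, which is all this screen needs.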